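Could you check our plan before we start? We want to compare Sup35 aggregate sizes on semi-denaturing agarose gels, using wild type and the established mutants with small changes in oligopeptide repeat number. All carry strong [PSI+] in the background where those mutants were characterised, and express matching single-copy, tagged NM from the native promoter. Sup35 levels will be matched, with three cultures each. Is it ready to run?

Most people would ask whether unequal expression could shift the smears, but your matched levels cover that.

What caught my eye is that your label joins the living aggregates. A probe in that position can change the process it reports, and it misleads when that change distorts the difference between groups. Tagged NM does this to the deletion just after the repeats, erasing its slight enlargement of aggregates even with matching sequence and native, single-copy expression. That deletion needs a fragment-free comparison or a validated full-length tag.

Your mutants, though, have small changes in repeat number, and in this variant and background they behave similarly with and without the fragment. The comparison that would justify your tracer is already settled. Run the three cultures of each beside wild type, blot for the tag and compare the smears as planned.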